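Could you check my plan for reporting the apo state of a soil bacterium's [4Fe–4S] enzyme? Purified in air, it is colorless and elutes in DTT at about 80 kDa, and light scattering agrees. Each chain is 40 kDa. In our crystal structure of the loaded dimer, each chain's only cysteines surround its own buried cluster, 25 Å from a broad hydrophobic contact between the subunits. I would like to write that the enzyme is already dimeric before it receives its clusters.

Your reading is sound, and you can go ahead with ordinary sizing.

A colorless dimer needs more scrutiny when the cluster is shared between subunits. In that arrangement, a stray metal such as zinc can occupy the vacant cysteines and link two chains that would otherwise separate. Strong chelation, a ligand mutant and cluster add-back are then needed before naming the apo state.

Your structure puts every cysteine in a site contained within one chain, far from its partner. A metal that settled there could not span the subunits, and the hydrophobic contact already explains their association. Those extra experiments are unnecessary for your question.

Run the protein on a calibrated column in fresh reducing buffer at two or three concentrations, to see whether it dissociates on dilution. Confirm that the light-scattering mass is steady across the peak, and record a spectrum to document the missing cluster. Then report that the cluster-free enzyme is a dimer, stating the buffer and the concentration range you covered.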